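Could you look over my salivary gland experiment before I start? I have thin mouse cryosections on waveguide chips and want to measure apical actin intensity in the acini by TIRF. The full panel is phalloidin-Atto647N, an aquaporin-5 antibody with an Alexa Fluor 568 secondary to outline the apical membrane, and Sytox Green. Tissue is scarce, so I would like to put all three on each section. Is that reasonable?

Yes, stain each section with all three. The time to split stains between chips is when phalloidin would meet a CellMask dye, because that combination leaves bright spots on the waveguide that inflate actin measurements. Your membrane marker is an antibody, and phalloidin works cleanly alongside antibodies and nuclear stains. Separate sections would therefore spend tissue for no benefit. Follow your normal immunostaining procedure, include the usual secondary-only and bleed-through controls, and measure actin within the apical regions outlined by aquaporin-5, keeping acquisition settings constant.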